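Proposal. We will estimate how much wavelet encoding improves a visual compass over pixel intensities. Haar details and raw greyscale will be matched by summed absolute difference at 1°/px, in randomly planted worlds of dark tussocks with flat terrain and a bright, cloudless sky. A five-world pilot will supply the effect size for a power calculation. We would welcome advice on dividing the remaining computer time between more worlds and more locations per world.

Review. The effect on which you will base your replication bundles two operations, extracting detail and discarding uniform background. When background contrast dominates a summed error, the second operation alone may produce the gain. Replication then only narrows the interval around a misattributed effect.

Your Haar details will reduce the sky to zeros, while your greyscale images will keep it, probably causing them to match on close silhouettes that slide with displacement. The pilot is thus liable to inflate the wavelet advantage, and to recommend too few worlds for a fair comparison. Even the sign could be wrong.

Please postpone the allocation until the pilot includes pixels with the sky set to zero, in stored and current views alike. Use the renderer's mask and confirm that sky-to-terrain contrast decreases. On the limited evidence available, this can raise pixels at 1°/px from near the bottom to parity with edges, with wavelets behind. Add 0.5°/px too, because fine detail is where wavelets are likeliest to pay. For each world, find the displacement at which 10% of headings err by over 22.5°. Report raw greyscale alongside, but choose the numbers of worlds and locations from the size and variability of the difference between wavelets and sky-adjusted pixels.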